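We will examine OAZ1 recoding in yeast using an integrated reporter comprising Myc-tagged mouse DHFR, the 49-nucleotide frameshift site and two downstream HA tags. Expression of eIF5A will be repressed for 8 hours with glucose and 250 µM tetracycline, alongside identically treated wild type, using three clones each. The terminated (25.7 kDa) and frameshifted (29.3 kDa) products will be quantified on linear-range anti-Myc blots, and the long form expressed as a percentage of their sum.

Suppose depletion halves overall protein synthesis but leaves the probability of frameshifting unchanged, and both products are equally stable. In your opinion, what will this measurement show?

I start from the fact that both products come from the same mRNA and start codon, and each carries the same Myc tag. If a fraction p of ribosomes shifts frame, the long form's share is p whatever the number of ribosomes translating. Protein left over from before depletion was made at that same ratio, and equal stability preserves it.

Could losing eIF5A nevertheless penalise the longer product? The difference is 3.6 kDa, or roughly 33 residues, and any loss within the shared DHFR portion affects both forms equally. Slower passage through the extension would only delay completion briefly compared with eight hours. To turn, say, 20% into 15%, at least a quarter of the shifted ribosomes would have to fail specifically in that short stretch. HA tags contain prolines, but they are isolated ones rather than the polyproline runs that depend most strongly on eIF5A, so I think a loss that large is unlikely.

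I therefore expect essentially the same percentage of long form in depleted and wild-type cells. Both bands may be weaker per cell, and less obviously so at equal protein loading, but that common factor cancels. Halving synthesis will not by itself look like reduced frameshifting.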